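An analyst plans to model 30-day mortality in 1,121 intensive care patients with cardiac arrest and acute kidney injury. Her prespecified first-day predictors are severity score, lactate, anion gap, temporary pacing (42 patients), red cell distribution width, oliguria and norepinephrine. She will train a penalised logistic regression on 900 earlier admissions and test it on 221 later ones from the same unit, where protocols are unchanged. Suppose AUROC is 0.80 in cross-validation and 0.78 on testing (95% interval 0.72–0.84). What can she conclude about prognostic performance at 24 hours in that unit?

All seven predictors were prespecified and are available by 24 hours, and the model was tested on later patients who played no part in fitting it. The fall from 0.80 to 0.78 is well within sampling error and gives no sign of substantial overfitting.

Temporary pacing might give pause, because clinicians choose who receives it. That selection would confound an estimate of whether pacing changes mortality, but for prediction, the decision to pace is legitimate information. It would harm performance if the way patients were chosen changed, and here the unit and protocols are the same. Pacing also involves under 4% of patients, and any effect of it on performance is already included in the test result.

She can conclude that the model discriminates moderately well at 24 hours in this unit. It gives a patient who dies within 30 days a higher risk than a survivor in about 78% of such pairs, with values from 72% to 84% compatible with the data.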